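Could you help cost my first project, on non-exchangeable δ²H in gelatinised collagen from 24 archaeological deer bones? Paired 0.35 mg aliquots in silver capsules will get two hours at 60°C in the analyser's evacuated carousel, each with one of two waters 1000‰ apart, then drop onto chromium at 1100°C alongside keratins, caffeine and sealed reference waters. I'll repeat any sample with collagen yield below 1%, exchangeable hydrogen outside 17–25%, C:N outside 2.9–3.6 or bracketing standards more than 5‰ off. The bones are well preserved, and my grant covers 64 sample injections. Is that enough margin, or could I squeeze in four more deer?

Your 24 deer need 48 injections, leaving enough for eight repeat pairs, assuming standards are charged separately. With 28 deer you would have four repeat pairs. Either margin could cover occasional, independent failures, so the question is whether one of your criteria could reject most samples together.

Yield and C:N are unlikely to do that in well-preserved bone, and both can be known before you spend a hydrogen injection. Chromium largely removes the hydrogen cyanide problem that affects nitrogen-rich material. A bad standard bracket could cost several pairs, but that is what an ordinary reserve is for. Nor should instrument noise trouble the exchangeable fraction, since a few per mil against waters 1000‰ apart amounts to less than one percentage point.

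The 17–25% window is less secure. It is about what collagen's chemistry allows to exchange, but you will measure only what actually exchanges in two hours at 60°C and keeps its label until the drop. Your pairs must differ by roughly 170–250‰ to pass. If vapour reaches some sites in dried gelatin slowly, or background moisture dilutes the label, excellent collagen could read consistently below 17%. I can't tell whether your carousel will do this, but repeats would then fail the same way, and repeating everything would take 96 injections. Caffeine and sealed waters would give no warning because neither takes up the label, and keratin exchanges differently from gelatin.

Budget for 24, and run four of them first as a separate batch, using eight injections you already need. If their exchangeable fractions sit comfortably within the window, carry on, and add the extra deer at the end if eight injections remain. If they cluster outside it, spend nothing on repeats until you and the lab manager have settled whether the equilibration or the window needs revising.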